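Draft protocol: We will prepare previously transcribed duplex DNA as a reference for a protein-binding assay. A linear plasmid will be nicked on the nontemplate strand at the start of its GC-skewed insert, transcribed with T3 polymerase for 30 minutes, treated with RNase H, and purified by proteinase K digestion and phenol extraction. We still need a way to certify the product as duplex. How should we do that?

Comments: Leftover polymerase could disturb a binding assay, but the protease and extraction will remove it.

The draft relies on a structure reassembling once an obstacle is cleared, although one piece has been cut loose. Loose pieces can become trapped in other conformations. Here RNA is the obstacle and the nontemplate strand is loose, so your reference could contain forks and gaps, and binding to them would be credited to duplex.

A strand displaced from a nick often self-pairs, probably in hairpins, so RNase H can leave bare template and raise S1 sensitivity. Test RNA removal and reannealing separately.

1. Process unnicked plasmid alongside.
2. Confirm hybrid removal by loss of the S9.6 antibody supershift.
3. Find an S1 dose that barely cuts nicked, untranscribed DNA.
4. Add it together with RNase H to one transcribed aliquot, and also probe the finished product.
5. Read a sharp fragment ending at the nick, with a downstream smear, as evidence of gaps.
6. If the finished product shows that pattern, use the unnicked preparation as your reference.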